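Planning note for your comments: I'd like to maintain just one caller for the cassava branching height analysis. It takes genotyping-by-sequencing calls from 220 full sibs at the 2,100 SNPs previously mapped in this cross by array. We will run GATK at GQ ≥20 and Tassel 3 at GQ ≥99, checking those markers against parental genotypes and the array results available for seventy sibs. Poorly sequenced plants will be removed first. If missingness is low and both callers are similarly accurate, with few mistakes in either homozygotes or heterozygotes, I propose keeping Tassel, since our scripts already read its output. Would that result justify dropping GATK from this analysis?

The main concern with genotyping-by-sequencing in a highly heterozygous crop is that shallow coverage samples only one allele, turning heterozygotes into apparent homozygotes. Quality scores are calculated differently by the two callers, so Tassel's threshold of 99 is not necessarily stricter than GATK's 20. The proposed decision, however, rests on agreement with an independent array, with heterozygotes and homozygotes assessed separately. A misleading score or systematic undercalling would show up there.

The plants themselves can also influence which alleles get read. A polymorphism or methylation at a restriction site can prevent cutting and remove one allele from the library, however deeply it is sequenced. That loss would appear as disagreement with the array, and keeping GATK would not repair it, since both callers receive the same reads. Cassava's duplicated sequences could create false heterozygotes, but the array and parental checks should expose those too.

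A stringent filter might achieve accuracy simply by discarding difficult calls, perhaps mostly from one genotype class. The requirement for low missingness leaves little room for that, and removing poorly sequenced plants eliminates those on which the callers are most likely to diverge.

The remaining issue is whether the validation extends to the rest of the data. Seventy sibs at 2,100 markers provide up to 147,000 comparisons. The other 150 inherit the same parental haplotypes, and the analysis uses the very markers being checked. There is no extrapolation to newly discovered sites, rare variants or unrelated germplasm, where performance could differ. A few residual errors might slightly weaken a branching height signal, but are unlikely to change its interpretation.

Yes, that result would justify dropping GATK from this analysis with good confidence, and compatibility with the existing scripts is a sound reason to keep Tassel.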